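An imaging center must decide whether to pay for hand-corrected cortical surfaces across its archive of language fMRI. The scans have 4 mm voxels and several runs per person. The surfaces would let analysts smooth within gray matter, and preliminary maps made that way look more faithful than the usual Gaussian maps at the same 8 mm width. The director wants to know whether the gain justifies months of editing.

The surfaces are worth only what a simpler filter cannot deliver, so start from what filtering does.

Each voxel records signal plus noise. Smoothing returns Σw(signal + noise), with weights summing to one. Independent unit-variance noise emerges with variance Σw². A plain average of N voxels has variance 1/N, so the effective count is N = 1/Σw².

An 8 mm kernel on this grid effectively spans about three voxels per axis. That gives 3³ = 27 in a volume but 3² = 9 in an idealized sheet, which retains √3, or about 1.7, times the noise standard deviation. Equal width therefore hides much weaker smoothing, which a narrower Gaussian supplies for free.

Estimate N by sending repeated white noise through each person's actual processing, including resampling. Narrow the Gaussian until median gray matter N matches. Real noise is correlated, so also check residual variance. Plot agreement with independent runs against N for several widths and no smoothing.

A shared curve gives no accuracy argument for the expense. An advantage at matched N that also beats no smoothing does.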